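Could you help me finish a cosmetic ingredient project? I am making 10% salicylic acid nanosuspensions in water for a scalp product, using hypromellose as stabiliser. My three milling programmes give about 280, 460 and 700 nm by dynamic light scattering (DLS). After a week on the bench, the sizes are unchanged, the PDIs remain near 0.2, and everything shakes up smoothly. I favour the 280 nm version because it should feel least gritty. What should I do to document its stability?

Your numbers arise from light scattered by the prevailing nanoparticles in a diluted drop. A few long crystals can settle or miss that drop entirely. Salicylic acid dissolves appreciably in water, allowing material to move from fine particles onto growing needles. Smaller particles are more soluble, so your favourite may be the most at risk, particularly in a warm bathroom. Smooth redispersion only tells you it has not caked.

I would postpone choosing and proceed as follows.

1. Make fresh batches with each programme. Mix them well and view them undiluted under an optical microscope at 200× and 500×. This is the deciding measurement. Photograph the same number of fields each time, and keep the slides wet, since drying can itself produce crystals.
2. Mark needles longer than 2 µm as present or absent. Any positive batch has failed at the outset and stays out of the storage analysis.
3. Keep sealed portions of the others at room temperature and 40 °C for ten days, then look again. Repeat DLS using saturated salicylic acid solution filtered at 0.1 µm, so dilution does not dissolve your particles.
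4. Drop anything with needles, even if its DLS results are perfect.
5. Pick from what remains, then confirm with independent batches and in the actual scalp base.
6. Should everything fail, mill more gently and try more hypromellose. About 3% is worth testing, though support for that level is thin. Do not take a thicker suspension as proof of protection.

Three batches cannot locate a size boundary. If you accumulate enough passes and failures, fit ln[p/(1−p)] = a + bd per condition, relating needle probability p to starting diameter d. Report the midpoint −a/b with its uncertainty. Negative b means finer batches fare worse.

Sizes from other compounds cannot clear yours, and shelf life will need longer testing. For now, write that mean size changed little and crystal growth was not assessed.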